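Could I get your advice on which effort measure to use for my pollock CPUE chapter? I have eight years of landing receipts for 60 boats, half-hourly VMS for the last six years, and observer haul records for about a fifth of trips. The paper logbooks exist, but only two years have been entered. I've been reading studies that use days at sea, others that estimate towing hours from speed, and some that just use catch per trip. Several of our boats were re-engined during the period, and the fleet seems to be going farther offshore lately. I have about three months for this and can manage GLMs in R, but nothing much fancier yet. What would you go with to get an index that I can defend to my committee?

I'd use towing hours estimated from VMS for the six years, validated against the observer hauls. With the fleet moving offshore, days at sea and catch per trip would confound abundance with steaming time and trip length.

1. Spend the first month matching VMS trips to receipts and choosing a towing speed band from observed hauls. Test it on held-out trips, checking that bias doesn't change with year or re-engining. A reporting gap can hide a port call and pair two trips' effort with one catch, so split long trips where a boat vanishes inbound and reappears outbound with time to have landed, confirming against receipts.
2. In the second month, model trip catch with a Gamma GLM with a log link, log towing hours as an offset, and factors for year, quarter, main fishing area and vessel. Treat each re-engined boat as a new vessel after its refit. The year effects give your index. Select trips by gear and grounds rather than pollock catch, and add a binomial model if zeros are common.
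3. Use the last month for residuals, writing and sensitivity runs, especially one restricted to areas fished throughout, since moving offshore can mask an inshore decline.

If the VMS estimates validate poorly, fall back on observed catch per towing hour, accepting wider intervals. If your committee wants all eight years, add catch per trip as a clearly labelled secondary series. I wouldn't enter the remaining logbooks, but use the two entered years as a cross-check where they overlap the VMS.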